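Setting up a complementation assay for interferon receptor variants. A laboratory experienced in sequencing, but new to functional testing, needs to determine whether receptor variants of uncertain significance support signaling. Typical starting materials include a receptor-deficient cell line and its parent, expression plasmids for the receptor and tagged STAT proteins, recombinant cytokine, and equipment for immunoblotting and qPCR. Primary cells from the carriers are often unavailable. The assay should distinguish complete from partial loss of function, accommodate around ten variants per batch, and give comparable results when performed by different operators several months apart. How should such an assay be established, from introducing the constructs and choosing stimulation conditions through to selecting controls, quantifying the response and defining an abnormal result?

I'd stably complement the deficient line and measure endogenous STAT phosphorylation and gene induction. Omit tagged STATs, since overexpressed STAT1 can sometimes be phosphorylated on Y701 without interferon, making defective variants look functional. This varies between systems, so if you need a tag, aim for endogenous levels and check that untreated and receptor-deficient cells show little signal.

1. Confirm that wild-type receptor restores a response resembling the parent's.
2. Introduce sequence-verified variants by lentivirus at under 30% transduction, using a modest promoter, then select and freeze pools. Transient transfection is quicker but best reserved for detecting complete loss.
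3. Include parent, empty vector, wild type, a known null, benign variants and ideally a known hypomorph in every batch. Measure receptor expression, preferably by surface staining.
4. Apply tenfold dilutions spanning 1 to 10,000 U/mL IFNα or 0.01 to 100 ng/mL IFNγ, as appropriate, plus untreated wells. Partial defects can disappear at saturation.
5. Blot pY701 and total STAT1 at 20 minutes within the linear range. At six hours, measure MX1 and IFIT1 for IFNα, or IRF1 and GBP1 for IFNγ, against two reference genes.
6. Run three independent experiments across two transductions, expressing maximum response and EC50 relative to same-day wild type.
7. Fix thresholds beforehand, ideally using at least eleven benign and pathogenic controls. Complete loss resembles empty vector, while partial loss is a reproducible residual response below the benign range.

For consistency, bank single-use cytokine aliquots, early-passage cells and reference lysate. Normal results with cDNA do not exclude splicing defects.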